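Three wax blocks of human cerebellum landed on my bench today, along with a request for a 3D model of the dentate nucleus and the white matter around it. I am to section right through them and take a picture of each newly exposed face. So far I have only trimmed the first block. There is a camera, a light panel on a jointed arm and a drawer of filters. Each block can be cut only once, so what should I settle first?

I should find Brewster's geometry and then deliberately lift the light a few degrees out of it. Shooting straight on would let deeper folds of the dentate appear through the wax. Staying at the perfect mirror position would mainly give me blade scratches, probably because the wax reflection overwhelms the light from the tissue.

So the panel goes on one side and the camera on the other, each roughly 57° from the perpendicular, with a polarizer turned to transmit the s-polarized reflection. Once gray and white matter are both exposed, I leave camera and polarizer alone and nudge the panel upward, tilting it toward the block.

I have no established offset to copy, and the evidence is only qualitative, so I will compare several heights on one face. If scratches drown the folds, I go higher. If uncut folds emerge, I come back. I must resist chasing a stripe-free picture, because that lets depth back in. Leftover lines can be filtered later.

With everything clamped, I will find the dentate by its shape. Whether it looks darker or lighter than white matter may change whenever the lamp moves.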